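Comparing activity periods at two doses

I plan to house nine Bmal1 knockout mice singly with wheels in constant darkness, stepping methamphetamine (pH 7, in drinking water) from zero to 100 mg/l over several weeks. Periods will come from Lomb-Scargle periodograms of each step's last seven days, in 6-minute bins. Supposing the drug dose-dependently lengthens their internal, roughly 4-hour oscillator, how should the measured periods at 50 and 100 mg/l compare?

Because the drug is in the water, the mice set their own dosing schedule. They drink mostly while active, so a bout of running brings a dose that can prolong the bout. Could that feedback upset the comparison between 50 and 100 mg/l?

To do so, it would have to shorten cycles at the higher concentration, or impose the same period at both. Neither is likely. The water is always available, so it supplies no external schedule. Methamphetamine's half-life in mice is roughly an hour, and a larger intake stays effective for longer, which would tend to extend the cycle further. Mice may drink somewhat less of the stronger solution, but they would have to halve their intake to cancel the dose increase. Self-dosing bears on whether lengthening alone proves a direct action on the oscillator, but under your supposition it pushes in the direction you already expect.

**The measured period should be longer at 100 mg/l than at 50 mg/l**, with both above the roughly 4-hour baseline. It need not double, and the size of the shift will probably vary considerably between mice, so compare each animal's dominant peak across the two steps. Without Bmal1 or a light cycle, there is no normal circadian rhythm to mask the shift. Seven days of 6-minute bins will resolve it well, since even a 12-hour rhythm would give 14 cycles.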